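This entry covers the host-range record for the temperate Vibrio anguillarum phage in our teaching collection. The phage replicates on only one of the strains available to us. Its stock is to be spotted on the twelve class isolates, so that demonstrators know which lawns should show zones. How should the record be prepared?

1. Grow the stock on its usual strain. Such phages can give severalfold different spot ranges when raised on different hosts, but with only one permissive strain there is no second stock to make.
2. Spot 10 μL at 10^8 PFU/mL on triplicate lawns, to confirm that zones repeat.
3. Include dilutions and uninfected host lysate, because zones can arise without infection or from host products.
4. Log zones without plaques as inhibition, name the propagation strain, and issue this single range to the demonstrators.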